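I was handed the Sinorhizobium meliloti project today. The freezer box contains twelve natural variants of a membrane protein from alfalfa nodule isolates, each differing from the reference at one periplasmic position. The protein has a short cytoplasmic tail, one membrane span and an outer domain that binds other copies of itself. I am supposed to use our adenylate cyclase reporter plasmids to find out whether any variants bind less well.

Ordinarily I would tag the whole protein to preserve its orientation, but that could give me twelve blue spots even if several variants bind poorly. Tethering might concentrate the fusions enough to max out the reporter, or host proteins might hold them together. Neither mechanism is settled.

So I need the outer domain loose in the cytoplasm. I'll cut at the periplasmic end of the membrane span, keep everything after it, and attach T18 or T25 in front, with no signal peptide. The helices nearest the membrane must stay, as they could be the contact surface. Both partners will carry the same variant.

Can it fold there? I must check for required disulfides or cofactors, and for signs that the span itself drives binding. Any of those would rule this out. The reference domain also has to signal well above empty vectors.

I'll make whole-protein pairs too, but base my calls on the free domains, blotting the negatives for degradation. The approach has little validation across proteins, so I'll check some strong and weak variants by full-length crosslinking.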